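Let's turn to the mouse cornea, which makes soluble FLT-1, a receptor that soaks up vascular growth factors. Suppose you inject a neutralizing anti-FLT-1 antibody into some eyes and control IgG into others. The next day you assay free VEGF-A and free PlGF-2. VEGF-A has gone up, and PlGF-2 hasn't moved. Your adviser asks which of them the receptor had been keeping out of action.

You'd like to answer, "Only VEGF-A." But you see only what your antibody knocks loose, roughly the stored amount times the fraction released. It might dislodge VEGF-A and leave PlGF-2 sitting there, despite their overlapping sites. The evidence for such selectivity is narrow, just one antibody on immobilized receptor, so check yours.

Coat wells with FLT-1, block them, and load each ligand separately. Ligand goes first! Otherwise you're only asking whether the antibody prevents binding. Then, keeping ligand constant, give the wells about six hours with antibody at tissue-like concentrations, with isotype, or with neither. Wash and detect what stayed. After subtracting background, one minus the ratio of antibody signal to isotype signal is your fraction released.

Also confirm that your ELISAs tolerate the antibody and ignore bound ligand.

If PlGF-2 comes off, your flat result suggests a small pool or fast clearance. If it stays on, tell your adviser that you don't know yet. You'll need to measure the complexes, deplete the receptor, or find an antibody that does release it.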